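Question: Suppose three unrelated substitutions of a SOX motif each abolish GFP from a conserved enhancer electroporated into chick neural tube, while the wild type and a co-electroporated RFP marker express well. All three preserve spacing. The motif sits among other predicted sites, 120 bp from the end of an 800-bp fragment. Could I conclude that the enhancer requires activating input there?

Best answer: An accidentally created repressor site is unlikely to explain three unrelated sequences. However, all three leave a damaged patch within a larger structure. Tests that share a side effect will agree whether or not their intended effect matters.

Here, each might upset a protein complex that then blocks the remaining enhancer, making SOX input seem indispensable. This is a proposed reason why a mouse limb enhancer can be silenced by multiple substitutions yet survive deletion of their site. It may not apply in neural tube, but your result wouldn't exclude it.

Before writing "requires", electroporate two nested truncations past the motif alongside your existing constructs. Reduced GFP would support activating input, with the caveat that neighbors are gone too. Retained GFP would mean that the remainder can work without it. In that case, invert 50–80 bp around the motif, with and without a substitution, and take activity in both as support for disruption. Especially if that fails, test for a deleted activator–repressor pair before rejecting activation: mutate nearby sites alone and with the SOX substitution, looking for stronger or restored GFP.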